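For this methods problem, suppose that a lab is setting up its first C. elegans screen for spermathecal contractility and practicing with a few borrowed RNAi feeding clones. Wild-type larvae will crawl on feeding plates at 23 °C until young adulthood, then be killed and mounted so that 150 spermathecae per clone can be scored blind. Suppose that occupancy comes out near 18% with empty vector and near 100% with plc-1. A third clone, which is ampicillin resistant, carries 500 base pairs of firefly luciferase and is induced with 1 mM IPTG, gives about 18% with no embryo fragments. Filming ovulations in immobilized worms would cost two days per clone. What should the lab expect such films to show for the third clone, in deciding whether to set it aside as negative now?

You should first consider what a normal occupancy score could conceal. It is a snapshot that reflects both how often oocytes enter the spermatheca and how long they stay. Slower transit combined with less frequent ovulation could leave it unchanged, and subtle valve defects might also escape notice. For a clone targeting a worm gene, those possibilities could matter.

This clone, however, carries firefly luciferase, and wild-type worms have no such gene. There is no intended target whose loss could produce offsetting defects. An accidental match to a worm transcript is possible in principle, but it would need to cause effective silencing, alter ovulation and still leave both occupancy and embryo integrity looking normal. Nothing you have seen suggests that chain of coincidences.

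Could the feeding have failed? The near-complete occupancy with plc-1 shows that your conditions deliver RNAi to the relevant tissue and that your scoring detects trapping. It does not prove that the third clone makes double-stranded RNA, but without a target, the prediction is the same either way. Ampicillin resistance and 1 mM IPTG are ordinary features of the feeding system and supply no evident mechanism for changing contractility.

Could the scoring or the borrowed stock be misleading you? Blind scoring of 150 spermathecae would hardly miss a large effect, and killing and mounting clearly preserved the difference between your controls. A mislabeled tube is always conceivable, but this one behaves exactly as its label predicts.

Films should therefore show ovulations like those with empty vector, with normal oocyte entry, a brief stay for fertilization and exit of an intact embryo into the uterus. I am very confident of that. Set the clone aside as negative now, since it is effectively a second negative control, and save the two days.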